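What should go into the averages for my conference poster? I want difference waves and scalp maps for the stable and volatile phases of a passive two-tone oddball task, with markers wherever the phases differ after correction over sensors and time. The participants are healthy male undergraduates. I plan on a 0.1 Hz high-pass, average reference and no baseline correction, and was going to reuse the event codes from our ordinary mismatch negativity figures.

Look at how those codes define a deviant first. If they demand five identical tones beforehand, your pipeline can give a handsome overall mismatch negativity and still leave the phase contrast without significance markers. That rule sometimes misses the larger response in stable phases, probably because few trials and lingering drift make the contrast noisy. A minimum of two with matched standards picks it up in the same data.

Before viewing any maps, commit to this recoding:

1. Keep tones that come after two or more identical tones.
2. Code pitch changes as deviants and repeats as standards.
3. For each preceding run length, retain only as many standards as there are deviants.
4. Average by participant and phase, and subtract standards from deviants.

Overlay the two difference waves, then map stable, volatile and stable minus volatile at around 200 ms. Since "deviant" now has a broader meaning, put the definition in your caption. Make every panel and run the corrected test from this one matched set.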